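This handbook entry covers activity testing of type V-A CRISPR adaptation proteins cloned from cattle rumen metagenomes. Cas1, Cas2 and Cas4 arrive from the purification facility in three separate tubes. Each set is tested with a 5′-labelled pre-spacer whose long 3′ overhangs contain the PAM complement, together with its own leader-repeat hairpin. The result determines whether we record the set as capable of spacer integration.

1. Prepare 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Cas4 needs the reductant.
2. Titrate Cas4 around 5 µM and sample over time, seeking stable, shortened DNA. Nanomolar enzyme is unlikely to suffice, while overdigestion destroys the substrate.
3. **Incubate 10 nM pre-spacer with Cas4 alone**, normally for 30 minutes at 18 °C. Cas1 can block this nuclease, so combining everything at once can make a working set look dead.
4. Only then add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C. Surplus Cas2 promotes full-site integration.
5. Quench with EDTA and proteinase K, then run denaturing PAGE to separate half-site from full-site products.
6. Always include simultaneous and no-Cas4 reactions. Inhibition is known from only one system, and some Cas4 proteins require Cas1.
7. Before recording a failure, test Cas1 and Cas2 on pre-trimmed DNA, and compare Cas4 cleavage with and without Cas1. This separates inactive protein from inhibition.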